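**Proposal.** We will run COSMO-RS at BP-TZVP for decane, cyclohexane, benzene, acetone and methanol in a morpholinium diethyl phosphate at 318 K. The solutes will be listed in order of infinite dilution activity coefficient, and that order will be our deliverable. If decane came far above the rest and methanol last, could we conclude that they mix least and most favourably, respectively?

**Review.** A standard level is no promise of accuracy when a model's main weakness lies elsewhere, here probably in its interactions. BP-TZVP can underestimate hydrocarbons more than the cheaper BP-SVP-AM1 does, while BP-TZVPD-FINE, best for alcohols, ketones and ethers, can overestimate alkanes tenfold. Labs differ on this, so check levels by family if you ever need absolute values.

Your numbers may well be biased, but you will report only their order, and all three levels rank such diverse solutes well. The conclusion would be sound. Proceed with BP-TZVP, and present the ranking as planned.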